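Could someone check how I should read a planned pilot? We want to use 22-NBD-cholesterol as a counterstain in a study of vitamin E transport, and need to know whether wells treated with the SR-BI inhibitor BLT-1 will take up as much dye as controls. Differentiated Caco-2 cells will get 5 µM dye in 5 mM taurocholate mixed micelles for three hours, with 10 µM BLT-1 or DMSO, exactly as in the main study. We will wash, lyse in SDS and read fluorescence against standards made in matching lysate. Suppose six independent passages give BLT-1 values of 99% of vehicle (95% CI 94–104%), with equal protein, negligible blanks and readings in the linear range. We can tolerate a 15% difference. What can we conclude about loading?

The dye starts in taurocholate micelles and can reach the cells through SR-BI, through other proteins or by passive transfer into the membrane. The NBD group makes it behave differently from cholesterol, so it may largely bypass the route that BLT-1 blocks, though results on this are mixed across labs. That would matter if you were using it to report cholesterol transport. You only need to know how much ends up in the wells, whichever way it enters.

Some dye could remain on the plastic or in leftover medium and make the groups look falsely alike. But the micelles help keep it dissolved, a differentiated monolayer covers the growth surface, and you wash before lysis. With negligible blanks as well, I would not expect background to conceal a meaningful difference.

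Once inside, the dye can be esterified, stored in droplets or exported again. By three hours, those processes could have masked a difference in initial uptake rate. Your main study uses the same three hours and the same conditions, though, so the amount retained at that point is the right quantity to compare.

At lysis, those pools all pass into SDS. NBD brightness depends on its surroundings, but the detergent largely evens those out, and standards in matching lysate account for the remaining matrix effects. Linear readings exclude detector saturation, while equal protein argues against cell loss offsetting greater uptake per cell. Lysis does erase location, so the result describes total loading and leaves the staining pattern unmeasured.

The readings then become a comparison across six independent passages, which is the appropriate level of replication. Your interval runs from 6% lower to 4% higher, comfortably inside the 15% you can tolerate. That is positive evidence of equivalence for your purpose.

With those numbers, I would conclude that BLT-1 and vehicle wells load equivalently under these conditions and go ahead with the counterstain, without further pilot work. I would be confident in that reading. Just keep the claim to dye loading, since it does not establish whether SR-BI was inhibited or how vitamin E travels.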